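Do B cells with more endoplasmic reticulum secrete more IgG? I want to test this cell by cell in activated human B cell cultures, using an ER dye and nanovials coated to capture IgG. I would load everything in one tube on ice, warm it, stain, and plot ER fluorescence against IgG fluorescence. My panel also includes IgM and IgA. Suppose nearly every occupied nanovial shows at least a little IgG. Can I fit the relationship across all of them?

A quick fit would credit some cells with IgG they never secreted, distorting the relationship with ER content. When cultured human B cells are loaded together, even nanovials holding IgM-positive cells pick up IgG signal, and ice does not prevent it.

Deal with this before loading by putting soluble anti-IgG in with the cells. Add 5 µL to 244,000 cells in 50 µL, so that the suspension contains 25 µg/mL. Leave it in as you combine the cells on ice with roughly 1.4 nanovials per cell. Top up with 1 mL of biotin-free medium and let the tube sit on ice, undisturbed, for an hour.

Next, catch the nanovials on a strainer and give them two 1 mL rinses of wash buffer. The blocker has to go before warming, or it could compete for the IgG you are measuring. Rotate in warm, blocker-free medium for 30 minutes at 37 °C, then stain on ice.

You will get less background, though not none. Use your IgM- or IgA-positive cells to show what non-secretion looks like, and relate ER content to IgG signal above that level.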